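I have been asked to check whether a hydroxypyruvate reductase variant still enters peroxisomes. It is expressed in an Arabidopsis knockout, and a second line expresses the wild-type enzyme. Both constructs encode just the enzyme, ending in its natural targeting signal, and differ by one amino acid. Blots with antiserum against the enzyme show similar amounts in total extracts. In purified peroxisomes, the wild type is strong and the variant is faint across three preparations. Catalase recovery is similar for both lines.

Before I interpret that faint band, I should ask whether it could mislead me. HA-tagged proteins sent to plant peroxisomes can be plentiful in extract and nearly invisible in the organelles despite delivering their cargo well. With such a fusion, I would judge import by whether a known cargo arrived only when the targeting signal was present, and load extra peroxisomal protein to find the band.

These constructs, however, encode only the enzyme. There is no epitope tag on either, and the wild type shows that this resident protein accumulates normally and that the antiserum detects it. I have no reason to set up a cargo assay or invoke loss caused by a tag.

I will do the ordinary comparison. I will load equal protein for the two lines, keep exposures in the linear range, normalize the peroxisomal signal to catalase, and compare it with each line's total extract. The variant accumulates poorly in peroxisomes, which points to impaired import. I will report that and check the cytosolic fraction for the missing enzyme.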